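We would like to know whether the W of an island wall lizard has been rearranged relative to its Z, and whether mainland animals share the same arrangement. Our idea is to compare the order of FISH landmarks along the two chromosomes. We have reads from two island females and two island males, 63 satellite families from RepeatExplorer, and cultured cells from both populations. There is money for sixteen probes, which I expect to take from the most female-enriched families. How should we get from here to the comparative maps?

Taking the most female-enriched families is customary, but it could leave you with nothing to align. Comparing order requires landmarks shared by Z and W, and equal amounts at different positions produce no sex bias.

The ratio is approximately R = (A_female + Z + W)/(A_male + 2Z), where A is the autosomal amount. With A = 80Z, even an eightfold W enrichment gives only 1.09. Conversely, a polymorphic autosomal cluster can produce your highest ratio and megabases of excess, so read-count filters will not protect you.

1. Normalize abundances to library size and calculate R.
2. Commit at least eight probes to families selected irrespective of R. Start with any mapped to sex chromosomes in related lizards.
3. Add families sharing a supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the sex pair.
4. Complete that group with clearly tandem families, including the most abundant and some at roughly 0.1–0.25% of the genome. Test the top few early, since they may be diagnostic, dispersed or present at every centromere.
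5. Use up to eight probes for families with R ≥ 2, no male reads or R < 0.75, beginning with the most abundant in each direction. Keep strongly female-biased ones even below 0.02%, as they may identify W unambiguously.
6. Hybridize several lizards per sex from each population, including the sequenced animals if possible. Score arm, position, number of sites and intensity.
7. For probes marking both chromosomes, orient the arms by two-color FISH with a second marker.
8. Compare landmark order between populations only after confirming consistency within each, because Z sites can vary too.

A changed order would suggest rearrangement, although satellites can also spread or disappear independently. The allocation is a judgment drawn from few species, and the advice on rare families has especially little support. If Z and W are barely differentiated, no satellite may distinguish them.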